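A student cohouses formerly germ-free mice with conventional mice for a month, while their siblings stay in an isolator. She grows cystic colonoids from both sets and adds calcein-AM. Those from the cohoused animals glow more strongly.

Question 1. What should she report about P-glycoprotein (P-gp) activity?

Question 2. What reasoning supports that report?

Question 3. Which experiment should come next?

Answer 1. She should report greater brightness and leave the direction of any P-gp change unresolved.

Answer 2. Gut bacteria can increase P-gp while sharply increasing the carboxylesterases that generate fluorescence. Stronger pumpers may therefore glow more. Substrate pumped into the enclosed lumen also stays in the picture.

Answer 3. She should compare tariquidar-sensitive digoxin efflux across sealed insert monolayers, dividing basolateral-to-apical permeability by its reverse for each mouse. Assaying hydrolysis in lysates would test the esterase explanation, which is plausible but unconfirmed.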